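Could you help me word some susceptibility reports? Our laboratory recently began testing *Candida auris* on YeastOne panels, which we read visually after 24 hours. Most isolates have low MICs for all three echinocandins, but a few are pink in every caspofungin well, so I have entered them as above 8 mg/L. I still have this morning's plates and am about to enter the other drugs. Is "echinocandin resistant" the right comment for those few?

Hold that comment. Inhibited wild-type cells can still metabolize enough to turn every caspofungin well pink, just as mutants do. View those rows with a magnifying mirror and, ignoring color, record the lowest concentration showing about 50% less growth than the drug-free control. Label it a growth endpoint, and keep "above 8" only if no well qualifies.

Read micafungin and anidulafungin by color. If either exceeds 0.25 mg/L, suspect an *FKS1* mutation and seek confirmation. That screening value has limited support and growth reading is off-label, so check both against sequenced isolates.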